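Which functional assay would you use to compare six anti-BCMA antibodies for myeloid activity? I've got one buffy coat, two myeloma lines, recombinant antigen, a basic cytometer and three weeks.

I'd run a flow cytometry assay of antibody-dependent cellular phagocytosis, using monocyte-derived macrophages and your myeloma lines. It tests recognition of membrane BCMA and Fc receptor engagement together, and needs only two colors.

On day one, isolate PBMCs and purify monocytes by CD14 selection or adherence. A buffy coat typically yields 30 to 100 million. Freeze half or more, and culture the rest in 50 ng/mL M-CSF for six to seven days. Meanwhile, check BCMA expression and binding of all six antibodies on both lines. Use week two for a pilot and the first comparison, starting your thawed monocytes then for a repeat in week three.

Label targets with CFSE, wash well and opsonize for 20 to 30 minutes. Try seven fivefold dilutions from 10 µg/mL, in duplicate or triplicate. Combine 25,000 to 50,000 macrophages with twice as many targets in low-attachment 96-well plates for two hours at 37°C. Chill, stain with CD11b-APC and measure the percentage of macrophages that are CFSE positive. Include no antibody, matched isotypes, daratumumab if your lines express CD38, and a cytochalasin D or 4°C control to estimate attachment without uptake.

Rank on both maximum uptake and EC50, using the higher-expressing line first and the other as a tougher test. Compare like Fc formats where possible, and treat a ranking from one donor as provisional.

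BCMA is shed by gamma-secretase, so wash targets just before use to remove soluble decoy. If the signal is weak, overnight treatment with a gamma-secretase inhibitor such as DAPT raises surface levels, though you should report untreated results too.

If differentiation fails, use thawed monocytes rested overnight, accepting a smaller window. Monocytes may struggle to engulf lines larger than themselves, though this isn't consistent, so confirm uptake with your positive control before calling any antibody inactive. Your recombinant antigen offers another fallback: coat fluorescent beads with it and measure uptake by monocytes. That is better for comparing Fc activity with few cells, but it misses epitope accessibility and antigen density on a real tumor cell.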